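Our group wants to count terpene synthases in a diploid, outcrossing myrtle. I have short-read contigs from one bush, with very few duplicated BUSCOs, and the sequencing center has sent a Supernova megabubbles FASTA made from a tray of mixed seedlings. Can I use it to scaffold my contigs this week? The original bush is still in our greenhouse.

Hold off, because that guide can insert alleles as extra loci, falsely duplicating many or most complete BUSCOs and inflating your synthase count despite clean contigs. Sequence linked reads from the original bush, export with pseudohap2, and keep one pseudo-haplotype. Nobody should assume that re-exporting the seedlings would suffice, as that is untested. Your chosen file may still hold spare allelic copies, so look for duplicated BUSCOs, half-depth regions and length beyond the bush's k-mer estimate. If they indicate haplotigs, run Purge Haplotigs and reassess. Then scaffold and repeat BUSCO.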